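**Analysing joystick relearning**

Rising colony counts from irradiated, inoculated soil are easily misread as growth of the added bacterium. Radiation can spare a few residents, which flourish after watering and join the count. Generally, a source presumed eliminated can expand and have its output assigned to something else.

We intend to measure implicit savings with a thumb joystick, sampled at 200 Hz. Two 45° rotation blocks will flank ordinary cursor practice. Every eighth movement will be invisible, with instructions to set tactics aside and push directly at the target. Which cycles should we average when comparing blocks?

The instruction corresponds to irradiation, and deliberate aim to the residents. In arm reaching, some aim probably survives, so suspect it with thumbs too. Aim expands through recall, peaking early in relearning. An early window could therefore show false implicit savings, while a late one could miss real savings. Settle the measure first.

1. Replace switching trials with aim reports before every movement in both blocks, and subtract aim from joystick angle.
2. Predefine cycles 3–7 and the last ten. Append ten no-feedback cycles, aimed straight, to each block.
3. Pilot the original probes separately. An early gain found only there suggests leakage.
4. Compare any reduction with a first-exposure group given equal ordinary practice, since washout feedback can itself blunt adaptation.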